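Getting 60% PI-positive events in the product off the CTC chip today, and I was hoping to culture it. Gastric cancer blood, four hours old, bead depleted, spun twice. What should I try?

First check what the PI-positive events are, because your tumor cells may be fine. If your chip sorts by size, many may be bare nuclei, which sort with cells, lack the antigens for bead depletion and take up PI. Image a small aliquot with Hoechst, calcein AM, PI, EpCAM and CD45, and judge viability on the EpCAM-positive cells. Bare nuclei lack both markers and show no cytoplasm in brightfield. Concanavalin A can help confirm them, but titrate it, since it also binds cell surfaces. Beads can fluoresce in the PI channel, so include a beads-only control.

If whole cells are dying, suspect processing damage, since four-hour-old blood should be mostly viable. The spins are the first thing I'd change. Collect into medium and spin once at 200 to 300 g for five minutes with a low brake. Next, shorten the time in buffer, add 0.5 to 1% BSA and mix the beads gently. Then check the chip for clogs, excess pressure or residual priming ethanol. Confirm that the blood tube contained no fixative, which would rule out culture.

To find the damaging step, spike a prelabeled line such as AGS into healthy blood and measure viability after each stage. If those cells survive, the patient's cells may have arrived dying, so try drawing before the next treatment.

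Plate today's product now anyway, without further cleanup. Use one or two ultra-low-attachment 96-well wells with advanced DMEM/F12, B27, antibiotics, 20 ng/mL each of EGF and FGF2, and 10 µM Y-27632. Even healthy CTCs often fail to grow, so malignant ascites, if available, is a good fallback.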